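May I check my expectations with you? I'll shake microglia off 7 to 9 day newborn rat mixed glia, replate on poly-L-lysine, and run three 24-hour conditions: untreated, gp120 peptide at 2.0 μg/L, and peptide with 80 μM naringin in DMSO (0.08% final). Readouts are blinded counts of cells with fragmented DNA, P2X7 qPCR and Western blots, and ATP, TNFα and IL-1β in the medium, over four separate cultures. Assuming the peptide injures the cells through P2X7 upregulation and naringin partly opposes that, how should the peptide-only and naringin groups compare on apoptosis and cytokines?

I'll put the amounts side by side first. The peptide is at 2 ng/mL, roughly 1 nM if it weighs a couple of kilodaltons, and I'm taking its injurious effect as given. Naringin at 80 μM is about 46 μg/mL, which should stay dissolved, and a microglial monolayer is unlikely to exhaust it in a day. Twenty-four hours allows time for receptor expression, cytokine accumulation and DNA fragmentation.

I do wonder about the DMSO, since only the naringin group receives it. At 0.08% it is roughly 11 mM, and DMSO can suppress inflammatory signalling or injure cells. However, substantial effects generally need around 0.5–1% or more, some six to twelve times this dose. It is unlikely to mimic or conceal appreciable protection here. Matching it across the groups is easy, but I wouldn't expect that to change their order.

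I also compare the ATP available with what P2X7 needs. The receptor responds to tens or hundreds of micromolar and above, while bulk medium usually holds nanomolar amounts. That doesn't undermine the assumed mechanism, because ATP acts near its release sites and is rapidly diluted and hydrolysed. It does make the ATP measurement a snapshot, whereas the cytokines accumulate over hours.

Under your assumption, I expect peptide alone to give the highest fraction of cells with fragmented DNA and the most TNFα and IL-1β. The naringin group should be lower on all three but remain above untreated cells, since protection is partial. P2X7 mRNA and protein should follow the same order, with medium ATP probably doing so less cleanly.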